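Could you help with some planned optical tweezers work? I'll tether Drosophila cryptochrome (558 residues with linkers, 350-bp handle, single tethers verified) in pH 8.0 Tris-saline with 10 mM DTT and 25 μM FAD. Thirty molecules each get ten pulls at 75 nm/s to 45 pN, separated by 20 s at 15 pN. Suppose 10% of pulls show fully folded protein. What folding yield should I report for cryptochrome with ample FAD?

The step that worries me is the 20 s wait at 15 pN, because that is when the protein has to refold. An unfolded chain of 558 residues has a contour length of about 200 nm, and at 15 pN it stays stretched to roughly 130 nm. Folding against that load would cost a few hundred kT, as a rough estimate, whereas folding and FAD binding together might supply a few tens. Ample FAD cannot close that gap, and neither can a longer wait. Once unfolded, each molecule should stay essentially unfolded for the rest of the series.

Your numbers fit this closely. Thirty molecules pulled ten times give 300 pulls, and 10% is 30, exactly one per molecule. Each protein presumably arrives already folded, so its first pull shows native unfolding and the next nine show none. You can check by sorting the folded events by pull number. Real refolding would put some of them in pulls two to ten.

I wouldn't report 10%, or any folding yield for cryptochrome with ample FAD, from this protocol. The likeliest result is 30 initially folded molecules and no complete refolding in 270 attempts at 15 pN, which says almost nothing about folding without load. Instead, relax to about 1 pN or less between pulls, and vary the wait around and beyond 20 s to see whether recovery plateaus. Then exclude first pulls and report the fraction recovering the native unfolding pattern and full contour length change, stating the force, waiting time and FAD concentration.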